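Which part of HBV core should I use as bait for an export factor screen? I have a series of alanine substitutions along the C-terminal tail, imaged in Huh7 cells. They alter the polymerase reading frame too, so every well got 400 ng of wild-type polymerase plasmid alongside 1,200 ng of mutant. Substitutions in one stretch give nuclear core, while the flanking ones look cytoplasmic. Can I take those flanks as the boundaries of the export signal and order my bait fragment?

Recheck the flanks before ordering. Polymerase supplied in trans favors cytoplasmic core, and at your 1:3 ratio a partial export defect could look normal, making your bait too short. Go below 1:5 by mass, say 200 ng polymerase to 1,400 ng mutant. This cutoff is approximate, so call a flank cytoplasmic only if it stays that way without added polymerase. Wild type can also occupy nuclei, particularly early or when scarce, so image it with identical dose, timing and antibody. Verify similar core levels on a Western blot, then draw your boundaries.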